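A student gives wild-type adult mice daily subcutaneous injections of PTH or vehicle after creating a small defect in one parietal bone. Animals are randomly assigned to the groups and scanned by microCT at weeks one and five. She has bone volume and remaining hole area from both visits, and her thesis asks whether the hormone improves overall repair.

Question 1. Most people would begin by comparing the microCT changes between groups. Is that sound here?

Answer. It is. Injected PTH circulates to the periosteum, the defect margin and the dura alike, and her question concerns total healing. A whole-defect measurement matches both the exposure and the aim.

Question 2. Under what circumstances would that choice let her down?

Answer. It could fail if the intervention were confined to part of the repair tissue. A deletion driven by SMA-CreERT2, for instance, leaves the dominant dural contribution mostly untouched, so losses elsewhere fade into the total. New bone would then need tracing at each of the three sites. Systemic dosing of normal mice creates no such gap in coverage.

Question 3. How should she finish the analysis?

Answer. She should align each animal's scans, hold the region and threshold constant, and subtract week-one values from week-five values while blind to treatment. She then compares those changes between groups, giving effect sizes and confidence intervals. Greater bone gain and greater shrinkage of the hole under PTH would indicate improved repair.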